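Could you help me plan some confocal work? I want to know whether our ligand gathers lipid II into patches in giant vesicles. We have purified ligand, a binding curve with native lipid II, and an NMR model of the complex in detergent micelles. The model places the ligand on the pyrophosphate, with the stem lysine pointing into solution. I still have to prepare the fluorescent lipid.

Most people would couple NBD to that exposed lysine, since the chemistry is convenient. However, micelles can misrepresent the interface. If your ligand grips the stem in a bilayer, that probe could show no patches even though native lipid II clusters. This is documented for only one ligand, but your model cannot rule it out.

1. Keep the whole headgroup native by labelling the tail's omega end. Supply phosphorylated omega-azido undecaprenol to MraY and MurG with UDP-MurNAc-pentapeptide and UDP-GlcNAc.
2. Combine 0.1 mM product, 0.3 mM NBD-alkyne, 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate in 1:1 water/methanol. Leave overnight at room temperature, protected from light. Follow with DEAE cellulose purification and a phosphate assay.
3. Electroform DOPC vesicles with about 0.4 mol% probe in 300 mM sucrose. Add them to ligand in 300 mM glucose on BSA-coated slides, excite at 488 nm, and compare with untreated vesicles.
4. Verify the outcome without dye, because tail labels can interfere too. Scan supported bilayers with and without 1 mol% native lipid II by atomic force microscopy.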